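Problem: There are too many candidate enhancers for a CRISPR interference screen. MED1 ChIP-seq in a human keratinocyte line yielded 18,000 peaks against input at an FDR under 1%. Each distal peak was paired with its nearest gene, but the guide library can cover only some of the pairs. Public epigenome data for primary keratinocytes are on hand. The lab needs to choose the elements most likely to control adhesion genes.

Solution: Clean the site list before ranking any pairs. Intersect each peak's top 250 bp with DNase-sensitive regions from primary keratinocytes, which are sufficiently close relatives, and set aside everything without direct overlap. Then rebuild the gene pairs and design guides from the survivors. MED1 occupies open chromatin, yet a tight FDR can leave one peak in four, or more, in closed DNA, where binding usually cannot be confirmed. Since those peaks are chiefly distal, an unfiltered library spends guides on spurious enhancers and on genes that were never targets.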